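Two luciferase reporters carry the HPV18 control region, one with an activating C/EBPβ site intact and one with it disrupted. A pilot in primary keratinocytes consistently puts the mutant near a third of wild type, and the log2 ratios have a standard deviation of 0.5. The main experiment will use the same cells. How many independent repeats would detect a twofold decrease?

Write wild-type activity as B × A, where B is activity without the site and A is the host's activation through it. The mutant/wild-type ratio is then 1/A. In C33A, possibly through BRM and BRG1 deficiency, A can approach 1 despite a response to overexpressed factor. Laboratories differ on this, so check A in your pilot. These keratinocytes give about 3, and ordinary planning applies. For 80% power at two-sided 5%, with scatter s = 0.5 and log2 effect d = 1, use n = 8(s/d)² + 2 = 4 repeats.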